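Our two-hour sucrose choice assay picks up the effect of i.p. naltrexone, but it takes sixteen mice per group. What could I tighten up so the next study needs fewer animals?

The biggest saving usually comes from a crossover, with each mouse receiving both vehicle and naltrexone in counterbalanced order, three or four days apart. If sixteen per group is right for your effect and a mouse's sessions correlate at about 0.6, roughly nine or ten mice in total give similar power. Estimate that correlation from your existing baselines, and check that intake recovers between doses, since naltrexone paired with sucrose can leave a learned reduction. If you need parallel groups, match them on three baseline sessions and use baseline as a covariate.

Next, look at the readout. Sucrose intake is often more sensitive than percent preference, which sits near ceiling and swings with tiny water losses. Add readings at 30 and 60 minutes in a pilot, because later drinking can dilute an early effect, then fix one primary endpoint in advance.

To cut noise, train until intake varies by less than about 15 to 20% over three sessions, and give saline before sessions on consecutive days up to dosing. Unfamiliar injections can raise water intake and blur a preference effect, so check whether your vehicle mice do this. If so, continue daily saline until water is back in its uninjected range for about three sessions, and keep it going between crossover doses. Test at the same time early in the dark phase, keep the injection interval constant, and hold each mouse's sucrose side fixed across treatments. Use ball-bearing sippers, weigh to 0.01 g and include empty-cage drip controls.

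Running each condition twice helps further. Power the study for a somewhat smaller effect than you saw, as first estimates tend to be generous.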